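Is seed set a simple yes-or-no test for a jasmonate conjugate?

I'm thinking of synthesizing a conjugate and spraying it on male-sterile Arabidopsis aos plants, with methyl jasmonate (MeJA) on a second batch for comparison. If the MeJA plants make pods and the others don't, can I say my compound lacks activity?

No. By that logic you would also reject JA-Ile, the isoleucine conjugate that is the active hormone. Spray homemade JA-Ile on aos and you get essentially no pods, whereas MeJA works reliably. Finding your compound in the flowers won't help, because JA-Ile and its metabolites show up there too.

Give another batch JA-Ile from the outset, using your compound's exact route, vehicle, dose and schedule, and keep the MeJA plants elsewhere because MeJA is volatile. Trust a negative only when JA-Ile reproducibly gives pods. Failing that, write it up as inconclusive.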